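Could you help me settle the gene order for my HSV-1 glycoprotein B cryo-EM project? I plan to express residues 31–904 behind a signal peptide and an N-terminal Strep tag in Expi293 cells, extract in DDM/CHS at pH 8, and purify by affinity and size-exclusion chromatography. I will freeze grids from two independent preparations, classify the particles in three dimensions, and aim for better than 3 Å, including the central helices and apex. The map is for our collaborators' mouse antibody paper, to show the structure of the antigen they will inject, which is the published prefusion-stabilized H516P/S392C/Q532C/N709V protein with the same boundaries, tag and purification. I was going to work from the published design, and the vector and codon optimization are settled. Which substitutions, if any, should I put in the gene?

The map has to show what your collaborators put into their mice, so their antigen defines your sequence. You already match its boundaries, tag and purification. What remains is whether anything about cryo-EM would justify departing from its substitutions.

The strongest candidate is H516P, because it puts a residue that disfavors helices into the very helices you want to resolve. It is there to obstruct refolding, but it might also shift the trimer away from its native resting shape. That would be a reason to reconsider the design if your goal were the structure of unmodified prefusion gB. Here the mice will receive the same proline, cysteine pair and valine, so whatever shape these produce is the one that the antibody work needs to show.

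The same argument applies to resolution. The apex may be mobile and fall short of 3 Å, but a substitution that sharpened it could also change which epitopes are exposed, and you would then be describing a different antigen. Your planned classification gives you a reasonable chance of separating conformations, and the two preparations will show whether they recur.

Go ahead as you intended, and put all four published substitutions, H516P, S392C, Q532C and N709V, in the gene. You do not need a second construct.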